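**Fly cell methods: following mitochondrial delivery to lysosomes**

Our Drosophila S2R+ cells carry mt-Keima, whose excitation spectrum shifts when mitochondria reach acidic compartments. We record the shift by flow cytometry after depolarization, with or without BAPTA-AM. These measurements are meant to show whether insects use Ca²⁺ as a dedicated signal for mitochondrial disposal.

The shift arises when general autophagy delivers selected mitochondria to lysosomes. Because 10 µM BAPTA-AM can stall that machinery, a smaller shift need not be mitophagy-specific.

1. Test 0, 2.5, 5 and 10 µM, with and without depolarization, because the tentative human-cell choice, 5 µM, may not transfer.
2. Blot lipidated Atg8a, the fly LC3, with and without bafilomycin A1 (initially 200 nM, 2 h). The loading-normalized increase measures flux, which single lanes cannot.
3. Interpret Keima only at doses retaining near-vehicle flux, since other doses cannot establish specificity.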